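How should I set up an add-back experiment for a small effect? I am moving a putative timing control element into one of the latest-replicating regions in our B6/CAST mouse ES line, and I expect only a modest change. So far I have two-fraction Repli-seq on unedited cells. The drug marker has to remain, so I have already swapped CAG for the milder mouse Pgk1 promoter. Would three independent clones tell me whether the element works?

Change the promoter once more, to human PGK, before worrying about clone numbers. Mouse Pgk1 can still bring a late region partway forward. Every clone would share that bias, and it could easily pass for your modest effect. Human PGK provides enough expression for selection and leaves most insertion sites on their normal schedule. Plasmid annotations often omit the species, so read the actual sequence.

The benefit holds only for a brief transcription unit. Terminate the marker properly and do not let it fire into a long gene.

Then make single-allele insertions with and without the element. Human PGK is the best-supported default, but support for the promoter ranking comes from just one genomic setting, so you need to see the empty cassette do nothing at yours. Score log2(early/late) separately for B6 and CAST in 50-kb bins across biological replicates. Your effect is the inserted allele's lead over its homolog, minus its lead in unedited cells. Assess single bins and the whole domain.

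In a region this late, two fractions may conceal a small shift, so use multi-fraction Repli-seq before trusting a flat control. Check allele-specific nascent RNA for readthrough as well. If the element increases transcription, you cannot claim it acts independently while the marker remains.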